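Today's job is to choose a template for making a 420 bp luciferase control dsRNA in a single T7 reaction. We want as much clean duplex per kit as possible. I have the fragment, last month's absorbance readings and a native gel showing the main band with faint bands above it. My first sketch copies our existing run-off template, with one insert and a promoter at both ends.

That sketch aims the polymerases at each other, and their likely interference could cost me most of my potential yield. I will instead point two promoters outward from a 225 bp spacer, giving each a target copy with sense on the top strand. I expect roughly three to seven times more duplex. The upper bands may be multimers, so I will add three terminators per end, linearize in the backbone, and trim the RNA with RNase T1. Evidence across conditions is limited, so I will compare both templates' purified yields before scaling up.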